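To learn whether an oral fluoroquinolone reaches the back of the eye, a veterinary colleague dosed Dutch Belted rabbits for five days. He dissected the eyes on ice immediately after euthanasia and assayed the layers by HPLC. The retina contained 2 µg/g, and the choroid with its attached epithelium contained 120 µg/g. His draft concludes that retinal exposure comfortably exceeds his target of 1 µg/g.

The draft may credit the retina with drug that belongs to its neighbour. Fluoroquinolones bind melanin, and unfixed retina tends to come away with pigment attached. Just 1% of the darker tissue by mass would contribute 1.2 µg/g, putting the true retinal level below his target. Melanin absorbance would barely detect that much.

He should repeat the collection with brief fixation, which firms the layers and helps them separate. After drawing aqueous and vitreous with the eye still in its orbit, he should submerge the trimmed globe in 10% neutral buffered formalin at room temperature. He can then remove the anterior tissues and vitreous, quarter the cup, lift the retina and pick away any pigment.

The rat conditions are 2 mL for 90 minutes. Rabbit eyes need more volume, and their timing must be established with histology. Retention is also unproven here, so he should calculate 100 × fixed/fresh concentration in paired eyes, leaving retina, choroid and sclera together. That detects overall loss, though it can miss retinal loss or shifts between layers.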